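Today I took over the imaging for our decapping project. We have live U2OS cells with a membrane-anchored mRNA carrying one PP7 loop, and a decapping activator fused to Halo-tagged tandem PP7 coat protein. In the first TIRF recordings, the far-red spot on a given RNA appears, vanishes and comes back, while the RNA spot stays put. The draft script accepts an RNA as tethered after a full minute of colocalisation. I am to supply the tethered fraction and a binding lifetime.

Those returning spots are probably different molecules. Despite nanomolar affinity, this coat protein holds one loop for only seconds in cells, so the one-minute rule would reject working reporters. Instead I will image every 2 s for 5 min and accept any RNA with one visit of at least 8 s. The lifetime of our own fusion needs separate, sparsely labelled movies at about 0.3 s per frame, fitted without that cutoff and with minimal gap bridging. If laser power barely affects dwell and a weaker loop shortens it, I will call the disappearances dissociation.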